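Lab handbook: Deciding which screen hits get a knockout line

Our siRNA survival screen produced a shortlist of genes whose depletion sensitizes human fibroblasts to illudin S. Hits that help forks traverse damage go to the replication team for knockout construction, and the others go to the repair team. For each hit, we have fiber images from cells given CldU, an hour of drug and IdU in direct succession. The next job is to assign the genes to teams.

Sorting from these images could send real damage tolerance genes to the wrong team. Their fork defects may emerge only hours after washout, probably because illudin S needs activation before forming adducts. Collect new fibers first.

1. Give 25 µM CldU for 30 minutes and wash, to record synthesis before any damage.
2. Expose cells to 50 ng/ml illudin S for one hour. Include polymerase κ depletion to confirm drug activity, since normal cells may show no shortening.
3. Wash, then allow three hours in plain growth medium. This is the decisive step, because it lets the defect develop. Never skip it to keep tracks adjacent.
4. Give 250 µM IdU for 30 minutes, wash with cold PBS and harvest. Equal pulses make the lengths comparable.
5. Divide the IdU median by the CldU median, including isolated tracks, because forks start and finish during the unlabeled hours.
6. Prioritize hits whose ratios fall below the treated nontargeting control while their time-matched vehicle ratios remain near one.

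Support for exactly three hours is thin. In a new line, try zero, one and three hours, and adopt the shortest wait that clearly distinguishes the deficient control.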